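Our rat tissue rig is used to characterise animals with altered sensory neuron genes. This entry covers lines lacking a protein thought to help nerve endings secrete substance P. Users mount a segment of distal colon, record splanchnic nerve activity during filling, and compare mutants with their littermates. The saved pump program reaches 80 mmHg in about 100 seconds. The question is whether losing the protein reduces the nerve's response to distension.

The usual choice is the saved program, but brief ramps evoke no detectable substance P component in mice, so a secretion defect could pass unnoticed.

1. Add atropine and nifedipine (10 µM each) to suppress contractions.
2. Find and fix a rate that reaches 120 mmHg in about 10 minutes. Mice need about 1 mL/h, but larger colons will need more.
3. Record two stable ramps to 40 mmHg at that rate. Mild references should release little peptide.
4. Distend once to 120 mmHg. This step matters most, because prolonged high pressure exposes the peptide component, roughly a third of the response in mice.
5. Calculate 100 × (firing − resting firing) / (second reference's peak increase) to remove differences in recording yield. Compare curves, areas and compliance between genotypes.
6. Give additional wild-type preparations an NK1 antagonist effective in rats, starting after the references. The mouse evidence is limited and may not transfer, so trust a negative result only if this reduces firing.
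7. Test brief ramps separately, since a deficit there too suggests altered transduction or excitability.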